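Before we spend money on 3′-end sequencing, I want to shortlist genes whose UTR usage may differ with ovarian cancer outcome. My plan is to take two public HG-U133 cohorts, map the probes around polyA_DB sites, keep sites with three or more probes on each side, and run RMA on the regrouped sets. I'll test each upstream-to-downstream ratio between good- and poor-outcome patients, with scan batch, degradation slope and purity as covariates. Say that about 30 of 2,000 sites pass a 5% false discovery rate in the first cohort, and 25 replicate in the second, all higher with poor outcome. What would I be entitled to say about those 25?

I am measuring the relative hybridisation of two regions of a transcript. Fixed probe affinities largely cancel between patients, and with no outcome association I would expect almost no discoveries, certainly not 25 of 30 replicating.

The shared direction makes me consider RNA quality, since degradation and oligo-dT priming favour probes near the 3′ end. But to explain this result, a quality difference would have to track outcome in both cohorts and survive adjustment for slope and batch. That seems unlikely, and a common direction is also plausible for real shortening.

I also wonder whether downstream probes near background could make an expression increase look like a ratio change. That could affect individual genes, so I would check that both probe sets are well detected, but I have no reason to think it explains the list.

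I would say these 25 sites show a replicated, covariate-adjusted association between higher upstream-to-downstream signal and poor outcome, consistent with greater relative abundance of short UTR isoforms. That makes them a sound shortlist for 3′-end sequencing. I would not yet claim confirmed cleavage sites, altered polyadenylation rather than isoform stability, causation or clinical predictive value.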